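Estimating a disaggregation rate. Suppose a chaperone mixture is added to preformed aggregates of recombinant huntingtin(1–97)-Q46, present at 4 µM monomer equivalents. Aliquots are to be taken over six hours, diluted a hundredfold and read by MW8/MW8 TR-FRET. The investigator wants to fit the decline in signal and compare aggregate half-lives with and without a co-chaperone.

A half-life requires a signal that stays measurable as it falls. This assay detects nothing below roughly 40 nM monomer equivalents, exactly where a hundredfold dilution starts, so even slight disassembly would look complete. Choose a starting concentration that keeps the smallest remainder of interest several times above that limit. From 1 µM, two half-lives leave 250 nM. Scarce samples belong in washed electrochemiluminescence (MSD), which is over a thousandfold more sensitive. Here, dilute only fourfold overall, use 3.3 ng MW8-terbium and 33 ng MW8-d2 per 20 µl well, and fit the decline within the proportional range.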